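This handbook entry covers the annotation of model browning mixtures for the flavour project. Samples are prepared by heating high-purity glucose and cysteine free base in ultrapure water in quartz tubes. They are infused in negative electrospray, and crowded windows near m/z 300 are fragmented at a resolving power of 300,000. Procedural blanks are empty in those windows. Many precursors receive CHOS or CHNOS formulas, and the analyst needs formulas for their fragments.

Unresolved P, Cl or F ions can underlie sulfur assignments when a sample's elements are unknown. These ingredients supply only C, H, N, O and S, so ordinary annotation applies.

1. Recalibrate on CO₂ and H₂O losses, because assignment depends on accurate masses.
2. Assign precursors with those five elements, because heating creates no others.
3. Retain fragments that are subformulas of a precursor, because their atoms must come from it.
4. Report compositions without claiming structures, because isomers share a mass and co-isolated precursors can share fragments.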